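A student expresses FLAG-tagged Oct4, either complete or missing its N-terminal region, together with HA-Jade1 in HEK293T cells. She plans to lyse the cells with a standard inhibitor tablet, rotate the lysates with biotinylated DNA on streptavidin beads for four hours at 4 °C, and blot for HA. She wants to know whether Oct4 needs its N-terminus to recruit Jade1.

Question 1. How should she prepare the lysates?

Add fresh MG-132 at 20 µg/mL to every lysate and binding buffer, alongside the tablet. Ordinary cocktails inhibit the proteasome poorly, so truncated Oct4 can degrade even in the cold and pass for a weak binder.

Question 2. How will she know that the proteins are protected?

The evidence for this dose is thin, so she should test MG-132 against DMSO alone. She blots whole reactions, beads included, at zero and four hours. Final signal divided by starting signal should be near one for both constructs and Jade1. Otherwise, she shortens the incubation or adjusts the inhibitors.

Question 3. What else affects Jade1 recovery?

Both the DNA site and the supply of Jade1 matter. She should use the dimer-binding MORE element, which favors recruitment over the simple octamer. Full-length Oct4 can also lower co-expressed Jade1, flattering the truncation. She should therefore divide bound Jade1 by input Jade1, subtract that ratio for a Jade1-only control, and compare at similar Oct4 recovery.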